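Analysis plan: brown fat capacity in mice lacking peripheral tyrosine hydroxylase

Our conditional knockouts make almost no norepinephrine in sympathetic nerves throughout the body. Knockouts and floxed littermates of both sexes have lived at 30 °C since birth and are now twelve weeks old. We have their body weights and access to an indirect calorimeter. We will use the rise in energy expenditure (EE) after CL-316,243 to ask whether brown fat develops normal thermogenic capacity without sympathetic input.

All mice will be measured awake. Customary pentobarbital anesthesia can produce a large deficit in such knockouts despite normal brown fat, probably because they cannot sustain oxygen delivery. Evidence for this is limited, so we will also test the tissue directly.

Each weighed mouse will acclimate alone at 33 °C for 90 minutes, then receive saline to measure its handling response. After a uniform settling interval chosen from pilot traces, we will inject CL (1 mg/kg subcutaneously) and record for three hours.

Induced EE will be the 40–180 minute mean minus settled baseline, provided that window excludes injection spikes. We will fit `induced EE ~ genotype * sex + body mass`, compare genotypes within each sex, and examine activity as a competing explanation.

Collagenase-digested brown fat will undergo respirometry at baseline and after successive CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM), with genotypes paired and chambers swapped on repetition. We will report basal and basal-normalized rates, depot mass, UCP1, and respiratory chain proteins. If these are normal, any whole-animal deficit will be interpreted as probably arising outside brown fat.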